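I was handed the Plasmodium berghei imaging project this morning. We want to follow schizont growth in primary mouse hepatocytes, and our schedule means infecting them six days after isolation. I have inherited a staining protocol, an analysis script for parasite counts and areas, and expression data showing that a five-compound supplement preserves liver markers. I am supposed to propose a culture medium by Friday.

My first thought was to adopt the supplement, but those expression data describe only the host. I know that the forskolin, SB431542, IWP2, DAPT and LDN193189 combination keeps human hepatocytes differentiated and still makes a poor medium for P. falciparum schizonts. I cannot simply pool whichever compounds look promising, either, because three of those five are beneficial on their own.

I don't know whether any of that holds in mouse cells, so Friday's proposal will be a test. My reference will be serum-free Williams' E with B27. Each compound gets its own wells, and so does the complete supplement, all sharing one cell isolation and one sporozoite preparation. I will start dosing the day after plating, renew daily, and continue after inoculation.

P. berghei develops much faster, so I will image at about 48 hours. I need counts, median areas and host nuclei recorded separately, from at least three independent runs. Growth is our question, so area decides. I will recommend a combination only if it surpasses both my reference and its best lone compound.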